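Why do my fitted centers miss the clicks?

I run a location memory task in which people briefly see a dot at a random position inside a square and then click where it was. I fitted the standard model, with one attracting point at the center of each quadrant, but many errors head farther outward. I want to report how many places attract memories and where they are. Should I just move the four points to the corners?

Best answer: That still assumes four, and your model may have too few attractors as well as misplaced ones. Single responses carry too little signal to settle this.

Map the whole density by serial reproduction. Start about 500 random dots, and show each response to a new person as their target, for about 20 rounds or until the distribution settles. Smooth the endpoints with a Gaussian about 0.025 of image width. Expect concentrations of varying strength near edges and corners. Report viewing time and smoothing with any count, because both can change it.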